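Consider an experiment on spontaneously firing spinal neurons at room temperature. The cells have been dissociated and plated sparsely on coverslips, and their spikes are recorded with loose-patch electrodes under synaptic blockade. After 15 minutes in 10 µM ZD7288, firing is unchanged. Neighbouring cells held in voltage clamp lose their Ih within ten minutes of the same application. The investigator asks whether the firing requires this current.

Continued firing is informative once the targeted current is gone. In thick, cool adult slices, ZD7288 can need 70–90 minutes to achieve this, probably partly because it must reach buried cells, and an early reading can falsely suggest resistance. These neurons, however, lie directly in the bath, and their neighbours lose Ih before firing is measured. The standard application is therefore adequate. Compare the rate during minutes 10–15 with the five minutes preceding the drug, and conclude from the unchanged rate that firing does not require Ih under these conditions.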